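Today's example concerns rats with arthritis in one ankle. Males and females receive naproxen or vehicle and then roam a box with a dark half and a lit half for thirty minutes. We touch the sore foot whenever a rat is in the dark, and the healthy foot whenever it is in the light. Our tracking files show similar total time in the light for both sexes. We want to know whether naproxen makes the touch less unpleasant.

Before combining the sexes, ask whether each one's controls learned to escape. Matching totals can hide males moving toward the light while females never do. For every vehicle rat, subtract percent time in light in the first five minutes from that in the last five. Within each sex, look for overall dark preference, mostly positive shifts, and a confidence interval for the mean shift above zero. Pool only if both pass and behave alike. A sex that fails gives naproxen no avoidance to reduce and can halve your pooled estimate, so report its result as inconclusive.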